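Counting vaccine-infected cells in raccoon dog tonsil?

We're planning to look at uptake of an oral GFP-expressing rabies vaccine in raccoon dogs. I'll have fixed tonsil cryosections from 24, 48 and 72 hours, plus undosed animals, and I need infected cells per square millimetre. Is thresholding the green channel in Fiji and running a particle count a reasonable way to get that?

Best answer: Stain for rabies nucleoprotein (N) before you commit to that. In fixed fox tonsil, SAD L16 GFP leaves some cells N-positive without visible GFP, and N appears to gain ground on days 2 and 3. That rests on pictures rather than counts, and whether raccoon dogs behave alike is open, so test it in your sections.

Outline candidates in the N channel, then measure green inside each outline. Use one set of exposures and take cutoffs from the undosed animals. For each time, plot cell densities and N-only cells divided by all N-positive cells. If N-only cells are frequent or increasing, identify them with epithelial and phagocyte markers.

Is this certain to give a truer count? No. N hasn't been shown to beat GFP for accuracy, and it could pick up swallowed antigen or dead cells. That's why you keep both readings.

Use your green count if N-only cells remain scarce. If they don't, count by N when they're intact epithelial cells with inclusions, and list phagocytes and debris apart.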